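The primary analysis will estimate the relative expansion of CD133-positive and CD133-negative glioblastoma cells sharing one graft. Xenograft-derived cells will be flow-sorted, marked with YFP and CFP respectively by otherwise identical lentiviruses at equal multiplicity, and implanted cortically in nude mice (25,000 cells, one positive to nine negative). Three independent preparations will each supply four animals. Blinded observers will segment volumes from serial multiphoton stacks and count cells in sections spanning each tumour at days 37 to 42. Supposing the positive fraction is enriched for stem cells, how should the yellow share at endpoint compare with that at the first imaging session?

Two-colour competition assumes that both fractions are tumour cells and that each label is inherited and detected comparably. Integrated lentiviral labels follow ancestry, so descendants of CD133-positive cells remain yellow even after losing CD133. The yellow share will rise whenever that lineage has greater net growth.

Sorting a pure human culture guarantees that the negative fraction is tumour, but a dissociated xenograft also contains mouse cells, which a human-specific CD133 antibody leaves in the negative gate. These could take up CFP and then fail to expand. However, if roughly 20% of the negative fraction were mouse cells, their complete loss would move the yellow share only from 10% to about 12%. Even 50% contamination would give about 18%. This matters for a small shift, and is easily limited by excluding mouse cells at the sort, but it could not plausibly produce a severalfold enrichment.

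Comparing colours also relies on similar optical access, which holds better in monolayers than in a thick, scattering graft. Cyan emission is attenuated somewhat more with depth, so tumour growth could inflate the apparent yellow volume. Turning a true 10% into an apparent 50% would require a ninefold change in relative detection, however, and the counts from sections spanning each tumour provide a check largely free of that depth bias.

If the positive fraction is enriched for stem cells with greater sustained proliferative capacity, the yellow share should be clearly higher at days 37 to 42 than at the first session, when it should be near 10% if imaging begins early. As an illustration, a threefold advantage in net expansion gives 25% yellow and a ninefold advantage gives 50%, so a yellow majority is possible but not required. Relative expansion is best expressed as the fold change in the yellow-to-cyan ratio within each animal, with the endpoint confirmed by the section counts.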